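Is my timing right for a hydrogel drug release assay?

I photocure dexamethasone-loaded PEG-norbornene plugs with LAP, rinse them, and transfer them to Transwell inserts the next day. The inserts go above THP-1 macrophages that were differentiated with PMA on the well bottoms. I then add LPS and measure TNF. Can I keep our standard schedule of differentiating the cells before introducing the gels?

Yes, keep your schedule. Differentiating first can cost viability when THP-1 macrophages are detached and photopolymerized inside a gel. In that setting, you would embed monocytes, add PMA afterward, and check survival yourself, since findings differ among labs. Your cells stay on the well bottom and are absent during curing, so they face neither detachment nor polymerization radicals.

Differentiate as usual, wash out the PMA, and add the inserts. Include drug-free plugs as controls, and normalize TNF to viable cell number.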